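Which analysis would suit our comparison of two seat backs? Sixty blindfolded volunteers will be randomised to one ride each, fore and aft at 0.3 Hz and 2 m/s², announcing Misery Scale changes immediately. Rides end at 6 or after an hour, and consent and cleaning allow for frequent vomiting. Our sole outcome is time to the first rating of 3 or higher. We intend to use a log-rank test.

Ending observation partway up a severity scale can mislead, because the remaining stages may follow within moments and go uncounted. On your sled, mild nausea at 6 can give way, inexplicably, to retching or vomiting within 30 seconds. A comparison of peak sickness could therefore make both seats look gentler than they are.

For that to distort a result, however, the outcome must depend on what happens from 6 onwards. Yours is fixed as soon as someone reports 3 or more. Some riders may well vomit, but that cannot change a time already recorded, and there is no second visit for them to abandon.

Go ahead with Kaplan–Meier curves and the log-rank test. Include every rider, and censor at sixty minutes anyone who never reaches 3.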